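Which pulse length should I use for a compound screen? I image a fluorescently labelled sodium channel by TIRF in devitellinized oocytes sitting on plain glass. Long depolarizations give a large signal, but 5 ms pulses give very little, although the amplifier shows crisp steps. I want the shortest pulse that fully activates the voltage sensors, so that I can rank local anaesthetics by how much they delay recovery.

Most people would lengthen the pulse until the signal saturates, but here that may just measure how slowly the imaged membrane charges. It seals against the glass, leaving so much resistance that brief pulses never reach their commanded voltage there. Repolarization lags too, which would distort your recovery times.

Lift it onto a water-rich, conducting polymer layer thin enough for TIRF. Blocking with albumin leaves too little space. Use polyethylenimine of about 750 kDa, which works even though its charge suggests an adhesive. Incubate rigorously cleaned glass for half an hour with about 8.6 mg/mL in recording saline at pH 7.4, rinse well with saline and add the oocyte without letting the surface dry.

Before choosing a pulse, record the underside's response with the fast voltage dye di-8-ANEPPS on treated and untreated slips. You want charging several times faster than gating. Otherwise, alter the coating or shrink the footprint. Submillisecond control is unproven with this coating, so verify sodium channel activation using cut-open voltage-clamp fluorimetry.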